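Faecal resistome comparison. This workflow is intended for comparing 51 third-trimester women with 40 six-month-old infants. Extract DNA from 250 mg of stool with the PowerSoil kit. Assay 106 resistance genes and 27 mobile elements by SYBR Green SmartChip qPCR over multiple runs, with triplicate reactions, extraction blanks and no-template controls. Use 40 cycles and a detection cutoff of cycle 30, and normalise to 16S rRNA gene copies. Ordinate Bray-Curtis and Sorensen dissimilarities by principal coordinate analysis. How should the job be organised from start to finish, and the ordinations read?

Let's imagine we finish with two convincing but false clusters, despite clean blanks and tight triplicates. What could those controls have missed?

One candidate is the run. Our 133 targets plus 16S need about 400 wells per sample, so a 5,184-well chip holds about twelve samples and we need at least eight chips. Triplicates within a chip cannot see shifts between chips. However, 16S normalisation cancels shared shifts, and the remainder is probably a fraction of a cycle. Adult and infant communities are likely to differ by several cycles for many genes. Run effects could flip borderline detections, but are unlikely to create the main separation, especially with both groups on each chip.

Working further back, we reach template input. Infant stool can yield less DNA, and tenfold less bacterial template delays everything by about 3.3 cycles. Rare genes then cross the cutoff, and normalisation cannot restore them. This matters mostly for Sorensen, but equal DNA loading limits it and our 16S values reveal it.

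So we store all stools alike, extract in mixed batches with blanks, and load equal DNA concentrations. We spread women and infants across chips, ideally with a shared reference DNA. We check melt curves and negatives, require at least two of three reactions below cycle 30, and repeat samples with unusually late 16S. We calculate relative abundance as 2 raised to the power of (16S Ct minus gene Ct), setting non-detects to zero. Bray-Curtis then compares abundance profiles, weighted towards dominant genes, while Sorensen compares which genes are detected. We colour both plots by group and chip, and test group by PERMANOVA, allowing for chip and checking dispersion. We expect women and infants to separate, and can read separation that holds across chips as a real resistome difference. Separation in Bray-Curtis alone suggests shared genes at different abundances, while separation in Sorensen too indicates different detectable repertoires.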